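A microscopist would naturally assume that an antibody present in both drug and control dishes cancels out. Yet antibody marking a protein secreted by endothelial cells traps it at the exit. Combined with actin disruption, this makes secretory granules fuse together, probably by holding up membrane retrieval. Generally, a label can alter the event it marks.

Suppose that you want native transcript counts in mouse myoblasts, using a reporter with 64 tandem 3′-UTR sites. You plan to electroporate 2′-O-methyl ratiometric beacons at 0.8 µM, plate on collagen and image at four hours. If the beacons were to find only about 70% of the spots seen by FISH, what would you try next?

More probe is tempting, but it increases contact between a label and live machinery, and so the chance of changing that machinery's output.

| Secretion | Transcript imaging |
|---|---|
| Antibody | Beacon |
| Bound cargo | Bound RNA |
| Extra fusion | Possibly extra expression |

In fibrosarcoma cells with 96 sites, 1.6 µM or more raises mRNA and protein by 24 hours, probably by stabilisation. Myoblasts may or may not respond, but you would risk inflated counts.

Live imaging rules out labelling after fixation, so work on dose instead. First run two-colour FISH, whose own agreement may be only 70-76%. Then titrate downwards as well as upwards, since detection can plateau below the perturbing dose. Test expression separately by quantitative RT-PCR and flow cytometry, at four and 24 hours, against cells electroporated without beacon. Keep the lowest plateau dose that leaves both unchanged.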